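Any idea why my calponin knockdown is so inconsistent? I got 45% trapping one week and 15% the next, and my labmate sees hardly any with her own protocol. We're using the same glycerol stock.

Assuming this is feeding RNAi, the likeliest cause is variable dsRNA production. The same stock can perform very differently depending on culture age, IPTG and plate storage.

Streak it on ampicillin plus tetracycline, then grow a fresh colony for 8 to 16 hours with ampicillin alone. Seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin, and induce at room temperature for a consistent 24 to 48 hours. Store unseeded plates cold and dark, and use them within two weeks. Sequence the insert from a few colonies too, since a mixed stock makes every pick a gamble, and refreeze a verified one.

Next come the worms. Starting at L4 can give much weaker knockdown than starting at L1, because protein made during spermathecal development persists. Use synchronised L1s of the same strain at 20°C, discard starved or contaminated plates, and score at a fixed point on the first day of adulthood.

Scoring could also explain the gap. Normal transits briefly occupy the spermatheca, and long spells on a pad can alter the count, so agree on a definition and score blind within ten minutes of mounting. Aim for 50 animals per condition on three separate days. With only 20 per run, 45% versus 15% could be chance. Check too whether she kills worms straight off the plate while you mount them alive. A weak spermatheca can look normal in the first case and trap in the second, possibly because crawling helps expel embryos. If quick counts look normal, film about ten immobilised worms alongside controls before concluding there's no defect.

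The quickest way to separate these is to split one batch of worms between your plates and your labmate's, then both score the same coded slides. A difference between plates points to bacteria or induction, a difference between scorers to criteria, and agreement to worm handling, mounting or a past batch. Include empty vector and a positive control such as plc-1, which traps strongly, though it may miss a modest drop in potency.

If the control is reliable and calponin still varies, check knockdown by qPCR. For weak knockdown, try two generations of feeding or an rrf-3 background with its own control. If knockdown is strong, the phenotype may be incompletely penetrant, which a deletion allele would settle.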